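Ammonia in a Pichia fermenter is meant to hold the pH and give the yeast nitrogen while it secretes your protein. But dilute the starting salts and you lose most of the ammonium reserve, which the pH controller never measures. The product can suddenly be digested, possibly because starving cells release proteases, and you blame the clone.

Now think of mouse pups, separated from their mothers and weaned early onto recovery gel. They are underweight, their stress hormone is high, and you blame separation. Yet on moistened chow they are nearly normal, so the protein-poor gel is possibly responsible. Both experimenters provided food and assumed that this meant enough of everything.

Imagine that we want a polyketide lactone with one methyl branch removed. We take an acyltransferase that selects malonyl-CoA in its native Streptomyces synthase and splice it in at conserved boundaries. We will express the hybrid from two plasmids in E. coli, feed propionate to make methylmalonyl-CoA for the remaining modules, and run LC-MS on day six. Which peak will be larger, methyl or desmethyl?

Once again we have arranged a feed without asking whether it covers every need, and whatever it misses will look like a fault in our handiwork. Propionate is our gel, conspicuously provided. Malonyl-CoA is our ammonium, quietly running low. What the yeast and mice can't tell you is that this enzyme may take the competing substrate instead. The methyl peak can be twenty to thirty times larger, and you would be tempted to diagnose misfolding.

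So remember that native malonyl-CoA in propionate-fed E. coli is too scarce for a fair trial. Install the malonate importer MatC and the ligase MatB, since malonate does little without them. Feed 20 mM neutralised sodium malonate with 20 mM propionate at induction. That can move the ratio more than a hundredfold and reverse the peaks, though not every domain need respond so strongly. Compare both hosts with and without malonate, and look for a real gain in desmethyl titre before you pronounce on the domain.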